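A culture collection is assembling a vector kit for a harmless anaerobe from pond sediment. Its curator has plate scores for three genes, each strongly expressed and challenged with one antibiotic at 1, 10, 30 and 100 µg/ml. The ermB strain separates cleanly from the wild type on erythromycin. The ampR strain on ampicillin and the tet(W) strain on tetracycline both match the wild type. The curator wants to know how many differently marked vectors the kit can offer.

**1. Do the scores limit the kit to one vector?**

No. They support ermB, which needs no wider screen, and leave the total open. Each negative applies only to that gene, drug, medium and set of doses. In particular, ampR can be useless on ampicillin plates and still work with carbenicillin or in broth.

**2. What should be measured before the kit is fixed?**

Compare marked and control cells on carbenicillin as well as ampicillin, both on divided plates and in liquid. Use 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, because a range such as 15–25 would be invisible in the original series. Seek doses where only marked cells grow, subdividing below any shared stopping point. Retest tet(W) likewise with its own drug family. If it still fails, try tet(M), since genes against one drug can perform differently.

**3. When does a vector earn its place?**

It qualifies when fresh transformants yield plasmid-positive colonies and a no-DNA control yields none. Heavy spots can mislead, and figures from other species are only starting points. Its label should state the drug and dose for each medium.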